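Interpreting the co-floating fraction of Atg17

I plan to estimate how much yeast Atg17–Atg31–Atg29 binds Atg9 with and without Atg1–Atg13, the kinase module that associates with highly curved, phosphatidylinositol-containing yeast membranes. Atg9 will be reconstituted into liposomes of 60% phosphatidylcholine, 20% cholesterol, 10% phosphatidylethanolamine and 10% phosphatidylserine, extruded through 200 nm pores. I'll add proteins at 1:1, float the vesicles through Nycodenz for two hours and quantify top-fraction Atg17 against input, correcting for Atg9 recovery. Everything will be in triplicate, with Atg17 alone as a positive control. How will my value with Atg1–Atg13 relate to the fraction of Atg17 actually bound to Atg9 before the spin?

Before the spin, Atg17 can be free in its soluble complex, bound to Atg9, or attached to the bilayer by another route. The last possibility matters because Atg1–Atg13 binds both Atg17 and membranes, so it could carry Atg17 upward without Atg9. The Atg17-only control would not reveal this.

That route needs a suitable membrane, however. The stated preference is for highly curved bilayers containing phosphatidylinositol, whereas these have none and are extruded at 200 nm. Extrusion leaves some smaller vesicles, and 10% phosphatidylserine supplies modest charge, but neither is likely to recruit enough complex to rival binding to Atg9. Protein-free liposomes with the full mixture would confirm that this background is small.

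During the spin, free protein and aggregates mostly remain below while vesicles rise. Any Atg17 that dissociates after its vesicle leaves the loading zone is largely left behind. With a complex half-life of two hours, roughly half could be lost, whereas a half-life of ten hours would cost only about 13%. Multivalent attachment and rebinding on the same vesicle should reduce this loss, but its size cannot be known from the design.

At collection, some vesicles are missed, and the Atg9 correction accounts for these. It cannot restore Atg17 shed from vesicles that were recovered. Inward-facing Atg9 limits how much binds initially, but does not distort the measured fraction of input Atg17.

The value with Atg1–Atg13 should therefore reflect real Atg9-dependent association, lying at or somewhat below the fraction bound before the spin. It is best reported as a lower bound, with little inflation expected from direct lipid binding. An increase over Atg17–Atg31–Atg29 alone would indicate more binding, longer-lived binding or both.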